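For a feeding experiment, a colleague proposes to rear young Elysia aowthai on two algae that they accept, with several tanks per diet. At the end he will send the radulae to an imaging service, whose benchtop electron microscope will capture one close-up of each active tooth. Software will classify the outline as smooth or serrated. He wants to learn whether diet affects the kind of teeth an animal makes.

A quick result from this design could label slugs as making only smooth teeth when they also make denticulate ones. In Elysia aowthai, both edges can occur along one radula. Even perfect software would classify only the tooth it was given, so a difference between diets, or the lack of one, might not hold for whole radulae.

An older tooth can retain denticles while the active one looks smooth. That observation rests on little material, and its frequency is unknown, so he cannot correct for it afterwards. Nor is it established that mixed radulae occur on other diets, which means checking both of his groups.

I would rewrite the imaging order as follows.

1. Examine dried, gold-coated radulae by scanning electron microscopy. A setting of 15 kV is suitable.
2. Begin with a view of the entire radula, and label close-ups by position relative to the active tooth.
3. Image the active edge and the descending edges, and compare them within each slug.
4. If none shows denticles, extend the search to every visible edge in both limbs that is clean and intact. Record the coverage. Substituting one unused ascending tooth will not do, since denticles are reported to appear irregularly.
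5. When a slug has both states, report it as mixed and supply pictures and positions of each.

He should not assume that smooth teeth have been worn down by the food. Wear is one possibility, but simple smoothing with age would not explain denticles on an older tooth when the active one has none. Teeth might form differently, or merely look smooth because of angle, debris or damage. Different edges alone would not mean that his stock contains two species, either.

He should keep the rearing design, expand the imaging, and compare diets using the smooth, mixed and denticulate scores for whole animals.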